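Read a fine-scale map of Neanderthal ancestry hastily, and you might conclude that selection favoured it, because more appears where chromosomes seldom recombine. But inherited segments are longer there, and the excess probably arises because long segments are easier to find.

Now picture bacteria on oil-misted agar. The widest halo needn't mark the colony with the most active surfactant, probably because soluble molecules simply spread farther. In each case, being easy to detect masquerades as being plentiful.

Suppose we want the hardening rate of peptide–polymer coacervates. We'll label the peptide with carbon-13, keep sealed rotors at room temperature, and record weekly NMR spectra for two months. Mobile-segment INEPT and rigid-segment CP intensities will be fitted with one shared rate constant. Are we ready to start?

Notice that we assume every molecule stays equally visible. If visibility improves, a shrinking population can look steady or even larger. What length does for a DNA segment, or solubility for a surfactant, rapid motion does for INEPT. We could underestimate hardening.

Protein droplets can contain solid within hours, then give taller, narrower INEPT peaks over weeks, even once CP has stopped growing. Faster tumbling of the remaining liquid protein is the probable reason. Not every laboratory sees this, and we must find out whether our coacervates do it.

So drop the shared constant. Collect both spectra immediately, often for two days, and onward past the CP plateau. Fit separate curves, letting INEPT dip and rise. If its lines narrow, measure proton and carbon transverse relaxation to see whether motion explains the gain.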